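Can last week's meal decide today's experiment? Consider diatoms, single-celled algae that can receive DNA from bacteria. Grow them beforehand on agar containing a little rich broth, and the same number of cells, mated in the same way, yields more colonies. Possibly the nutrients change their physiology. The general point is that standardising a test doesn't reset the organisms entering it.

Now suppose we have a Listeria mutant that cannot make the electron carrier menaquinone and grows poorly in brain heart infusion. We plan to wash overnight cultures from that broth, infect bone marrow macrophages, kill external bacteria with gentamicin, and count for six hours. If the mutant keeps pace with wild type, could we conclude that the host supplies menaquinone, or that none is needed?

Our overnight broth corresponds to the diatoms' growth agar, and our infection to their mating. Again, something settled beforehand may be credited to the test. Here it is probably a reserve: broth can supply the cofactor, washing leaves it in the membrane, and each molecule works repeatedly. An eightfold excess would cover three doublings. Nor does sickly growth in broth prove that the reserve is gone, since demand inside a macrophage may be lower.

So neither conclusion follows. The diatom worker welcomes the benefit of earlier feeding, but we must remove it before interpreting normal growth. Grow both strains overnight in defined medium with limiting menaquinone, around 25 ng/ml, and also with plenty. Assay each with and without menaquinone added back, titrating that dose separately. If only the depleted mutant falters, and add-back rescues it, carryover probably concealed a need for synthesis.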